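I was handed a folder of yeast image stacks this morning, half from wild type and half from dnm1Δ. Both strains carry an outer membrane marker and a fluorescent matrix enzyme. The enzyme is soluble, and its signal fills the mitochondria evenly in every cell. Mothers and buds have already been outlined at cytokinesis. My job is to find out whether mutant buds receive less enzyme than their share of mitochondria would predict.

I should simply normalize to mitochondrial volume and compare the two strains. That means dividing each bud's fraction of the total background-corrected signal by its fraction of the total mitochondrial volume, with values near one indicating proportional inheritance.

Would the nets in dnm1Δ spoil this? They would if I were following aggregates, which collect in nets and can make retention look deceptively good. Then I would need tubular dnm1Δ fzo1Δ cells. But this enzyme is dissolved and evenly spread, so its amount follows volume. The stacks I have will answer the question.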